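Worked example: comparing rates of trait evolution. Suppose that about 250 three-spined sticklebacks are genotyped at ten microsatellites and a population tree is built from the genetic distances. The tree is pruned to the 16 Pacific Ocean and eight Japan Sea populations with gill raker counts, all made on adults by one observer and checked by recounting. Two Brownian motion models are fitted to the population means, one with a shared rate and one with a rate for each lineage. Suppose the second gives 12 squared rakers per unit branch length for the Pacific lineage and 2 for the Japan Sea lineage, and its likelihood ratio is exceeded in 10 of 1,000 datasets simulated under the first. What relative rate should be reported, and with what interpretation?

I start with 12 divided by 2, which is six, and with 10 exceedances in 1,000, which gives P of about 0.01. Could having twice as many Pacific populations produce that? More populations tend to widen the observed range, but a Brownian rate is essentially an average of squared differences scaled by branch length, so extra populations mainly add precision. With about 15 and seven contrasts, the small-sample downward biases are roughly 6% and 12%. That shifts the ratio by about 7%, against a sixfold difference, and simulations on the same tree already include the imbalance.

Next I wonder about the branches, since microsatellite distances saturate and also reflect drift. Saturation mostly compresses the deep split between lineages, while the rates come mainly from comparisons within them. Erasing the difference would require Pacific branches to be understated sixfold relative to Japan Sea branches. Nothing suggests that, and drift in small Pacific freshwater populations would lengthen their branches and lower their estimated rate.

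I would report that gill raker number has diversified about six times faster in the Pacific lineage, with support for separate rates (parametric bootstrap P of about 0.01). The ratio is imprecise, very roughly 1.5 to 20, and describes variance accumulated per unit genetic distance, not per year.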